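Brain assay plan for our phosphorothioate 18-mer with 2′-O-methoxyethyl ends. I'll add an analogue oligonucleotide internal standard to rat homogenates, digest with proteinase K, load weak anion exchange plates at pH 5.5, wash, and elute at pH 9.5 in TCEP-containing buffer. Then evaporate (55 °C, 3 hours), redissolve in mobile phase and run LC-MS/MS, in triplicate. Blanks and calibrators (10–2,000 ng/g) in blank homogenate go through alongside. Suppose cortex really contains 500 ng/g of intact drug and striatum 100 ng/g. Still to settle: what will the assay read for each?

Let's start from what we actually measure, which is the drug's peak area divided by the internal standard's, read against calibrators that have been through the same procedure. A loss only biases the answer if it changes that ratio differently in samples and calibrators.

The harshest-looking step is three hours at 55 °C from an alkaline eluate. Phosphorothioates can exchange sulfur for oxygen, and each exchange removes 16 Da, taking that molecule out of our intact-drug transition. However, TCEP is there to suppress that oxidation. The DNA and methoxyethyl sugars also lack the 2′-hydroxyl that makes RNA cleave in base, and depurination is mainly an acid problem. We might lose a little, but suppose we lost as much as 30%. The calibrators would lose the same fraction, and the analogue would track much of the well-to-well variation. To read 20% low, our samples would need to lose a fifth more of their drug, relative to the standard, than calibrators in the same matrix drying beside them. Nothing here suggests that.

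Next we can ask whether drug in dosed tissue extracts as well as drug spiked into homogenate. Phosphorothioates bind proteins strongly, and a spike cannot correct for material that stays trapped. But homogenisation and proteinase K release that bound drug before the plate, so both pools should load alike. Cortex and striatum are also similar enough that the analogue should absorb modest differences in recovery or ion suppression.

Finally, could losses push us out of range? Our lower sample is ten times the bottom calibrator, and both sit well inside the curve, so moderate losses cost us signal without threatening quantification.

We should read about 500 ng/g in cortex and 100 ng/g in striatum, within ordinary assay error of roughly 15%, preserving the fivefold difference. The plan can run as written.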